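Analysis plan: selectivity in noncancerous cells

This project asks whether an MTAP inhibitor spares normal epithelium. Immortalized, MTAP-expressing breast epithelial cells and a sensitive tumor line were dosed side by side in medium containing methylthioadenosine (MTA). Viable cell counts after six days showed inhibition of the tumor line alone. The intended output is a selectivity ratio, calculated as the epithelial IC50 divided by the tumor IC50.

The ratio will await a course of at least 12 days, since apparently spared cells can become sensitive at nanomolar doses and erase the margin.

Both lines will receive the dose series with 0, 10 and 20 µM MTA, changed every 48 hours. At each four-day replating, counts will be adjusted for discards and expressed relative to MTA alone. We will compare IC50s at matching times and MTA levels, calling cells spared only if they never respond. This schedule is unproven for normal epithelium, so treatment will continue while either IC50 declines.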